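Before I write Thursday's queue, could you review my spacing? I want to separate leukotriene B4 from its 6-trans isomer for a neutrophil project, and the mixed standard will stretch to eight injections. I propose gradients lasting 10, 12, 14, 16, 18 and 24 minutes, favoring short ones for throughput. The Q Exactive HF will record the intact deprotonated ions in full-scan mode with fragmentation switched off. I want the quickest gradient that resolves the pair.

Your spacing suits the question, so use it. Hold the injection volume, column temperature, flow and source settings constant, and let the column equilibrate fully between runs. Extract the shared ion's chromatogram and calculate resolution as Rs = 2(t₂ − t₁)/(w₁ + w₂), where t is retention time and w is baseline peak width in the same units. A value of at least 1.5 is the usual target.

I would answer differently if those numbers were normalized collision energies for a fragmentation curve. With lipid mediators on a Q Exactive HF, relative ion intensities often remain nearly fixed from 10 to around 18 on that scale, and packing settings into that interval can use up a scarce standard on repeats. You are recording intact ions with fragmentation off, so the response to collision energy has no part in your result. Each gradient gives you a separate test of the chromatography.

Run all six, choose the shortest that reaches the target, and spend the remaining two injections on replicates of that gradient.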